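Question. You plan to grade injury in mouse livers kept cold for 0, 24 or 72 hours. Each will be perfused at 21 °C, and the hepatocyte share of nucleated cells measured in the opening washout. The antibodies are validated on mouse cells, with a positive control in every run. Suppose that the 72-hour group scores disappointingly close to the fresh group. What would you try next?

Model answer. Poor staining is the obvious suspect, but validated antibodies and a control in every run already cover that.

The weaker point is that a brief early collection stands in for a release that goes on for hours. Such a sample registers only what remains intact and comes out promptly. If damage also destroys the things being counted, or delays their exit, more damage can give a smaller signal.

Here a hepatocyte has to survive storage and detach during the washout. In rat livers, the early hepatocyte share is about eightfold lower after 72 hours than after 24, and the worst organs give up their intact hepatocytes later. Lysis during storage or slow detachment may be responsible, though neither is established. If mouse livers behave likewise, we could mistake severe injury for tolerance of storage, or abandon a useful marker.

I would therefore try grading from the perfusate accumulated over a whole recirculation. I would divert the washout, recirculate for three hours under fixed pressure limits, and sample the mixed reservoir before adding any fresh fluid. The rat volumes, 100 ml diverted and about 400 ml recirculated, would need scaling down. Within an hour I would pellet the cells at 200 g and stain them, recording absolute counts as well as shares.

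Since the reversal is only a suspicion in mice, I would first compare the washout, the reservoir and a final flush at all three storage times. The reservoir share should rise from fresh to 24 to 72 hours, and I would adopt it if it does.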